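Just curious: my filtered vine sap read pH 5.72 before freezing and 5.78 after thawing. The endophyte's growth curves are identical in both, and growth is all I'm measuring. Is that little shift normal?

Yes, that's normal. A shift of 0.06 units is about the size of ordinary variation between pH readings on different days. Sap is also weakly buffered, so losing a little dissolved carbon dioxide during freezing and thawing, or measuring at a different temperature, can move it that much. With identical growth curves, there's no reason to adjust it, so carry on using the thawed sap. Just thaw each aliquot completely and mix before use, since solutes concentrate unevenly during freezing.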